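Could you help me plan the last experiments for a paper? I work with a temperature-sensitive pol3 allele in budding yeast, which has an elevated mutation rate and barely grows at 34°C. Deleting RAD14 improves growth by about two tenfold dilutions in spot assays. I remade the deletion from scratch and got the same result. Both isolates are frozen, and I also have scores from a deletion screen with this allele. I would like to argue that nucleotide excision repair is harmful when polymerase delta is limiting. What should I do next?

Writing this up now could credit excision repair for the growth of cells in which polymerase is no longer limiting. Many temperature-sensitive proteins are unstable. Your allele generates mutations, and poor growth selects any that restore Pol3, potentially even at permissive temperature. Your remake faced the same pressure, so it could mislead you in the same way.

1. Start with Pol3 abundance, because everything else depends on it. Grow the wild type, the pol3 single mutant and both spotted isolates at 25°C. Shift to 34°C until Pol3 is depleted in the single mutant, using a pilot time course to choose the interval. Immunoblot with a loading control.

2. Read each double against the single mutant. If Pol3 has returned, write "rescue was associated with restored Pol3" and leave out the pathway claim. If your mutant protein proves stable but inactive, the remaining tests must decide.

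3. Delete RAD2 in the pol3 strain. Avoid RAD1 and RAD10, whose recombination roles would cloud the answer. If losing RAD2 does nothing for growth, excision repair is an unlikely explanation.

4. Dissect fresh tetrads for this pair and other important ones, including expected interactions that your screen missed. Suppression pushes scores toward health and can make a lethal pair look neutral. Blot any rare survivors. A Pol3 degron would provide an independent test.

5. Find the cause before calling it a suppressor, since losing RAD14 might itself affect Pol3 levels. Backcross to see whether rescue separates from the deletion, return RAD14 on a plasmid, and sequence pol3. How often suppressors explain such rescues is unknown.

You can make your argument if Pol3 stays low, the RAD2 deletion agrees, and rescue follows rad14Δ and disappears on complementation. You need all of these, because a blot misses suppressors that restore activity or bypass the defect.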